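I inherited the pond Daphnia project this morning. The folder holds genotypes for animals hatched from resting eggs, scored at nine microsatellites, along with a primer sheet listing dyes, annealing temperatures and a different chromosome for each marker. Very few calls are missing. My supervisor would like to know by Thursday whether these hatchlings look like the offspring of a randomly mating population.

Do my nine columns really amount to nine loci? If any markers overlapped or lay close together, shared inheritance could raise the association index r̄d despite random mating, and I would keep one per group before clone correction. The primer sheet puts them on nine chromosomes, which settles that. I will keep them all, define multilocus genotypes, check that the accumulation curve flattens, and run poppr's `ia` with 999 permutations. I will report both full and clone-corrected results, with the latter as my main answer.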